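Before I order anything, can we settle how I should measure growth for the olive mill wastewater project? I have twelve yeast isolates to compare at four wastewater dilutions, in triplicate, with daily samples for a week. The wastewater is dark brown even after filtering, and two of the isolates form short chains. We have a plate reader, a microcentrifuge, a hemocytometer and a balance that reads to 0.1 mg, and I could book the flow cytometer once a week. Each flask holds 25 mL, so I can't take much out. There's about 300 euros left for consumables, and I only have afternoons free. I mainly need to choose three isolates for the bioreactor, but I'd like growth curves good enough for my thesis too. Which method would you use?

I would use washed-cell OD600 in the plate reader, which removes most of the color and tolerates short chains. A sterile wastewater blank alone could understate growth if an isolate lightens the medium. Counting 144 flasks daily is impractical, and weekly cytometry won't give curves.

1. Run three weekly blocks of 48 flasks, one replicate each, plus uninoculated controls at every dilution.
2. Mix and remove 200 µL daily, spin at 10,000 g for three minutes, wash twice and resuspend in 200 µL saline.
3. Read against saline, diluting above about 0.5, and subtract identically washed controls.
4. On day seven, wash 15 mL of culture and dry to constant weight, again subtracting controls.

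Choose your three on dry weight and growth rate. Tubes, tips and plates should fit your budget. Pilot a few flasks first, and if pellets stay brown, check finalists by hemocytometer.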